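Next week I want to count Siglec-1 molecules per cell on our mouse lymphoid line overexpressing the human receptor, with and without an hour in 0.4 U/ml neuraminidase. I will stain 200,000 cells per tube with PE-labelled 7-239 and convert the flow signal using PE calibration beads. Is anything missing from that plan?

You need clone 7D2. Beads let you count bound antibodies, and on your line surface sialic acids hold back 7-239 binding. Neuraminidase relieves that hindrance, which your calculation would record as new receptors. Staining with 7D2 increases only slightly.

Give each clone its own tube for both conditions, stain for 30 minutes at 4 °C, and run the beads at the same settings. Report the results as antibodies bound per cell, and use the values from titrated PE-labelled 7D2 for a rough comparison of receptor numbers.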